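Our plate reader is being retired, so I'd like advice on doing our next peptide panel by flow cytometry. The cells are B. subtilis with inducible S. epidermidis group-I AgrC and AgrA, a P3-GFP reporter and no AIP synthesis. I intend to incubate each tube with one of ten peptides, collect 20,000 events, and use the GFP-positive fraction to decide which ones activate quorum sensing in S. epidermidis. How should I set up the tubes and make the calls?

A bright receiver cell can be responding to a peptide that inhibits agr in S. epidermidis, whatever instrument reads it. Most inhibitors leave these cells dark, so gating alone cannot classify your panel. Establish the window with uninduced, induced, and induced plus AIP-I tubes. Then run each candidate at 1 µM, with and without 200 nM cognate AIP-I, for 24 hours in tryptic soy broth with 0.01% xylose. Compare median fluorescence, treating a fall below AIP-I alone as inhibition. Call native activators only after this competition and confirmation in an S. epidermidis reporter.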